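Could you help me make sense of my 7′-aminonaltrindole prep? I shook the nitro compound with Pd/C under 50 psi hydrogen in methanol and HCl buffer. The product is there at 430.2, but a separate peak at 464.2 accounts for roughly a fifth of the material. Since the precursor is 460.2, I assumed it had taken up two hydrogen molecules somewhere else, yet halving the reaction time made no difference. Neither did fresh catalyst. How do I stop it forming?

Leave out the HCl. Your 464.2 is most likely ring-chlorinated product, 34 above 430.2. The acid supplies chlorine even under hydrogen, so stopping earlier won't help. The site is probably C-1 or C-2 of the phenol ring, though position and mechanism are uncertain.

Check your existing spectrum for 466.2 at about a third the height of 464.2. Accurate mass will also distinguish the chloro compound (464.174) from precursor plus two hydrogen molecules (464.218).

Rerun 10 mg in methanol with five to ten equivalents of acetic acid and 2 mg of 10% Pd/C, shaking until the hydroxylamine (446) is gone. If your precursor is a hydrochloride, free-base it first. Wet Raney nickel in ethanol is faster: add eight equivalents of hydrazine dropwise, stir about an hour under vented nitrogen, and filter, keeping the pyrophoric cake wet. Iron in aqueous ethanol and acetic acid is the fallback.

Remove the chloro compound before coupling, since it also reacts. You may be able to dechlorinate it with Pd/C and ammonium formate in warm methanol. Otherwise, use prep HPLC.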